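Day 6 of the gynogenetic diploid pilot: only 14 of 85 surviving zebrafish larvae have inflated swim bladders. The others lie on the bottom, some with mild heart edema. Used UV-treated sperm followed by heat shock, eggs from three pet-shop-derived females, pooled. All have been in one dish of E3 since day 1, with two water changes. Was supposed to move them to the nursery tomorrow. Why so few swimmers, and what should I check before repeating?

Fourteen of 85 is plausible for heat-shock gynogenesis. The likeliest cause is recessive defects made homozygous, plus shock damage. Move the swimmers tomorrow and start feeding now. Give the rest shallow, fresh E3 for a day, then euthanize those still down or edematous.

1. Look for short bodies and small eyes, which suggest haploids. If common, verify the shock (usually 41.4–42°C for two minutes).
2. Rule out crowding and surface film by keeping at most 50 per dish, with daily changes.
3. Keep females separate next time, with normally fertilized controls. Poor controls implicate eggs or water, while healthy controls with differing gynogenote yields favor genetics, so reuse the best mother.
4. Include unshocked UV-sperm controls, which should all be haploid, and genotype your swimmers to exclude paternal contribution.
5. Try shocking 18 minutes after activation at 28°C, between pronuclear fusion and mitosis, when heat is better tolerated than at the customary 13 or 22. Gains aren't certain, so compare swimmers per egg in split clutches.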